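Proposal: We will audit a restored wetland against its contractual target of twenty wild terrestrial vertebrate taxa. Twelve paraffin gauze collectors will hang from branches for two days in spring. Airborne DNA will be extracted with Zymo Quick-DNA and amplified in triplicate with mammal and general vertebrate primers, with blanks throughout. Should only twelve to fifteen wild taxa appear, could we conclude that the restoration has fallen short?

Review: The audit sets a fixed threshold against a count that depends on getting material back off a coated trap. A coating can improve retention and still reduce what is finally measured, because it accompanies the sample into steps that it was never chosen to suit. Blanks cannot reveal that kind of loss, and against a fixed threshold nothing cancels it out.

The coating in question is paraffin, which may impede extraction or PCR, although this remains conjecture. Whatever the reason, paraffin gauze finds relatively few taxa even with Zymo, its best kit. The count will err low, and a contractor who had met the target could be failed. The supposed result would establish only that at least that many taxa had left DNA at the site.

I recommend dry sterile cotton gauze with DNeasy Blood & Tissue. Expect roughly double the taxa, enough to reverse this verdict, although the evidence is slight and a larger area and different mount may share the credit. The two changes must be made together, since keeping Zymo removes most of cotton's lead. Adhesive plate seals are no substitute, as they produce multiple non-specific bands with either primer pair.

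Mount 7.5 cm squares on decontaminated steel rings, expose them for two days and freeze them at −20°C. Lyse them whole for one hour without bead beating, then elute twice with 50 µL. Budget for more than twelve, keep adding collectors while the wild taxon curve rises, and report any remaining shortfall as taxa not detected.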